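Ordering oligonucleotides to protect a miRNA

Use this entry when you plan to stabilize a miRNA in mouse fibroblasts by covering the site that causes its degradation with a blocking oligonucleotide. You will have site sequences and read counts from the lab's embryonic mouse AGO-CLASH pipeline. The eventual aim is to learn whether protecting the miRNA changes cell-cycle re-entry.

1. Retain low-count sites. Embryonic counts poorly distinguish fibroblast triggers from other conserved, well-paired sites, so abundance could misdirect your blocker.
2. Use probe-enriched libraries, which supply more relevant chimeras.
3. Shortlist conserved, seed-matched sites by 3′ pairing energy, since degradation usually needs that pairing. This ranking is practical, but its superiority is unproven.
4. Look up known triggers' count and energy ranks in your dataset, because outcomes differ from lab to lab.
5. Knock down candidates and delete promising sites, as most candidates fail. Order blockers against confirmed sites.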